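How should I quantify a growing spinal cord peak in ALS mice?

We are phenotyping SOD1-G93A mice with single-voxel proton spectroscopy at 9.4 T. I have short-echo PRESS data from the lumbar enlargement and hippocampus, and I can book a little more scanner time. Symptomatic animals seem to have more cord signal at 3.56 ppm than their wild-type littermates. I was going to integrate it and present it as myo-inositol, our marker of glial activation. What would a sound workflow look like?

Fit glycine and myo-inositol together from the outset. Healthy mouse lumbar grey matter seems to contain nearly twice as much glycine as myo-inositol, roughly reversing the hippocampal balance. At your field their signals are about 15 Hz apart, less than a typical cord linewidth, so an integral pools them.

1. Position every voxel in the same grey matter territory, because the tissue mixture changes glycine content. Use an echo time around 14 ms, and exclude scans whose water linewidth exceeds about 28 Hz.
2. Build a basis for your PRESS timings that includes both compounds. Check any inherited brain basis, as glycine may be missing. Fit as far as 4.2 ppm so that the 4.06 ppm resonance helps constrain myo-inositol.
3. Run the fit again with glycine removed, and compare what remains at 3.45–3.65 ppm. Repeat this for your hippocampal data. Only the cord fit should clearly suffer.
4. Retain values with Cramér-Rao bounds up to about 15%, stating how many mice of each genotype qualify. Be prepared for myo-inositol to be the one you cannot measure. If most of its estimates fail, write "undetermined" for its change.
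5. Spend your spare scanner time on phantoms and a few animals at an echo time near 30 ms. Scalar coupling should suppress myo-inositol, leaving a weaker but detectable glycine singlet.
6. Establish that creatine is unchanged relative to water before using it as a denominator.

Credit myo-inositol with an increase only if its other resonances go up as well. In autoimmune encephalomyelitis, a larger lumbar peak is more plausibly glycine, but that evidence covers one model at one stage. Your own fits must establish which compound changes in ALS mice. Do not assume glycine dominates if your voxel is largely white matter, either.

Whatever the fits show, support any claim of glial activation with astrocyte and microglial staining, because this peak alone cannot demonstrate it.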